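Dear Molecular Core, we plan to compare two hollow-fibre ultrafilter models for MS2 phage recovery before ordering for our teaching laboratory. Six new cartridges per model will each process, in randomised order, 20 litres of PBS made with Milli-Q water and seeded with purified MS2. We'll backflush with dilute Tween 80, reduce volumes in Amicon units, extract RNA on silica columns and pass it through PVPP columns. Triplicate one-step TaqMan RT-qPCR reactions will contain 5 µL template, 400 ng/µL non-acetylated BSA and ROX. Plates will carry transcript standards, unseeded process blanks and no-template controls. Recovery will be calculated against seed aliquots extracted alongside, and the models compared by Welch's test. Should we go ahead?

Let's follow the phage from the carboy to the plate. MS2 can stick to container walls and fibres in protein-free liquid, and unbuffered pure water could stress the particles. Here the Milli-Q water is made into PBS, so pH and ionic strength are controlled. Wall losses should be similar for both models, while sticking to the fibres is part of the performance we want to measure.

Tween 80 deserves a closer look, because its micelles can be retained by Amicon membranes and concentrate along with the phage. However, MS2 has no lipid envelope for a mild detergent to dissolve, and the silica washes should remove most of the Tween before amplification. The Amicon units may also lose some phage, but both models share that step. We are therefore measuring recovery through the whole procedure, which suits a purchasing decision.

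Next we have PVPP, which is meant to bind humic and phenolic inhibitors. Clean PBS offers it little to remove, and it could cost us some RNA or alter the eluate volume. Since the seed aliquots are extracted alongside, proportional losses should largely cancel. BSA could be troublesome if acetylated, but this preparation is not, and 400 ng/µL is an ordinary concentration. ROX simply normalises fluorescence. With so little inhibitory material coming in, 5 µL of template is unlikely to suppress amplification.

Finally, could we count signal that the filters never recovered? New cartridges exclude carryover between runs, and the process blanks and no-template controls would reveal MS2 contamination in reagents. Free RNA could behave differently from intact phage, but purified seed limits that risk. RT-qPCR does not establish infectivity, though we do not need that to compare physical recovery.

I am fairly confident that none of these risks would distort the comparison of the two models in PBS. Go ahead as planned.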